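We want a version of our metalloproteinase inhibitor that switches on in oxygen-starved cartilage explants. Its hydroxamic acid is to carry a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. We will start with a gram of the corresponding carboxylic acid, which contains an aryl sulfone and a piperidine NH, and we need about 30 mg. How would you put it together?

Your target has three pieces that can be joined in two orders, and each order commits you to a different intermediate. It is tempting to copy whichever order serves for similar targets. But success with related compounds doesn't establish that your intermediate will last, and if it doesn't, even a perfectly selective reaction has little to work on.

Here the customary choice would be to make the O-substituted hydroxylamine and couple it to your acid. With this nitroimidazole, that reagent is unstable, and nobody has established why. Changing the acid doesn't remove the need to make it, so you would risk your gram for very little product.

Put the mask on after forming the hydroxamic acid. Boc-protect the piperidine, activate the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, and stir with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Deprotonate the isolated product with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloromethyl nitroimidazole, a potent alkylator, and stir for 18 hours at room temperature. Keep batches small and unheated, since sodium hydride in DMF can run away.

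A protected cinnamic substrate gives 70–85% O-alkylation this way. Your scaffold may differ, so begin with a pilot using 1.0–1.1 equivalents each of base and chloride, then remove the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane and purify by reversed-phase HPLC.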